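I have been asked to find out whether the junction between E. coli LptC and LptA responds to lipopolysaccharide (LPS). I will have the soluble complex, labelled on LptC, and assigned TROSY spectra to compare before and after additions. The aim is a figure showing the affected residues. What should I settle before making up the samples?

My biggest decision is which LPS to use. Rough looks tidier, but it can register no binding even with detergent present. Laboratory-purified smooth LPS, with its O-antigen, gives this complex small, mappable shifts. Whether dispersal or chemistry explains that remains open.

I'll begin at 0.1 mg/mL beside a buffer control, dividing each intensity by its LPS-free value before adding more. Some sugar- and membrane-binding proteins lose signals wholesale, which identifies only a domain, and less LPS may not rescue the map. Provided my peaks survive, I'll step up to 0.8 mg/mL and map clustered shifts.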